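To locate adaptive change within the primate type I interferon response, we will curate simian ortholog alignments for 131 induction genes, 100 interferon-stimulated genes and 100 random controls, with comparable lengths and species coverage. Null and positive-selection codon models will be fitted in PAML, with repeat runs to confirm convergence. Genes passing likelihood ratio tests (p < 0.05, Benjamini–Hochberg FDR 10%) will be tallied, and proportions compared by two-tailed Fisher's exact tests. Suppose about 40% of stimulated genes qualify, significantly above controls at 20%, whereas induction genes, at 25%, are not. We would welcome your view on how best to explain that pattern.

Convergent runs cannot reveal faulty input. Misaligned codons, mistaken paralogs or gene conversion can mimic positive selection, and stimulated genes include duplicated families such as IFIT and IFITM. However, erasing the excess would require roughly 20 of their 40 hits to be artefacts beyond the control rate. A few are plausible, but that many is unlikely in curated alignments of closely related simians.

Unequal power could also distort the tally, but comparable lengths and species coverage remove its main sources. Limited power matters more for the negative result: 25% versus 20% carries a rough 95% uncertainty of 11 points either way, leaving room for modest enrichment among induction genes.

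The likeliest explanation is that recurrent adaptation is concentrated among the stimulated genes. Many encode effectors that contact viral components directly, so viral escape and antagonism repeatedly favour new variants. Induction proteins are antagonised too, but many must preserve recognition of conserved ligands or interactions with host signalling partners, which restricts change. That mechanism is an interpretation, and induction genes should be described as not detectably enriched, although individual ones may be adapting. The direct comparison of stimulated with induction genes should also be reported, and would give roughly p = 0.02.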